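After a day with certain drugs that block the enzyme AKT, its band on a protein blot can grow fainter, and nobody knows why. That band is the customary divisor for the enzyme's phosphorylated form. If it halves, the ratio doubles without any gain in the form being measured.

The opposite happens with the molecules that display protein fragments to immune cells. Rapidly destroying an abundant protein can increase both its displayed fragment and the total of the displaying molecule, probably by relieving a shortage of fragments. Divide one by the other, and a real increase shrinks.

The chemistry differs, but both calculations assume a steadiness that the cells don't supply.

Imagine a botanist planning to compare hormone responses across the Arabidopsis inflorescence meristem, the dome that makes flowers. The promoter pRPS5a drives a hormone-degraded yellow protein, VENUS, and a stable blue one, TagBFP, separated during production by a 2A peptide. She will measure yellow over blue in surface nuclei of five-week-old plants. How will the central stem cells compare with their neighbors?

Her answer also hangs on a divisor, and anything that shifts the proportion will be counted as a response. Blue does the work of total AKT or the display molecule, with location in place of treatment. Her stem cells will probably show a lower ratio, and seem more responsive than they are.

Analogy can't supply that direction. It is a known property of this design that yellow over blue falls at the center even without the degron, the tag through which the hormone triggers destruction. Why remains unknown.

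She should therefore grow a nondegradable line with the same promoter, colors, linker and nuclear location, image it identically, and map its ratio from center to edge. Stronger stem-cell signaling is supported only if the sensor's dip is convincingly deeper. Without that line, she should report the dip and leave its meaning open.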